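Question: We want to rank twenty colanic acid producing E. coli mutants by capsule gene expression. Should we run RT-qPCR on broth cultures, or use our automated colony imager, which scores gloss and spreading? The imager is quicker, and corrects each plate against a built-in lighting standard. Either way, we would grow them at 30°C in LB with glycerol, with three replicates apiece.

Best answer: People will warn you about uneven illumination, but your lighting standard takes care of that.

Ask instead what must happen between the activity and the number. If a measurement needs a further process, samples poor at that process score low however active they are. Enzymologists meet this when screening amino acid activation by isotope exchange. The assay needs the reaction to run backwards, and functional enzymes can give nothing, probably because they hardly reverse.

For gloss and spreading, the further process is probably release of polymer from the cell. I can't vouch for your particular imager, but it measures much the same features as the eye, so I suspect it would put some strong expressers near the bottom, very reproducibly.

Choose RT-qPCR. Visible mucoidy cannot rank these producers, because a barely mucoid strain with anchored capsule can have several times the transcript level of a slimy one. Those cells can also resist centrifugation, so test 1 ml at 3,300 × g for 10 minutes before harvesting. If the supernatant is cloudy, lyse whole culture rather than discarding it. Measure wza and rprA in exponential and stationary phases, relative to 16S rRNA and the parent, and report image scores only as colony appearance.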